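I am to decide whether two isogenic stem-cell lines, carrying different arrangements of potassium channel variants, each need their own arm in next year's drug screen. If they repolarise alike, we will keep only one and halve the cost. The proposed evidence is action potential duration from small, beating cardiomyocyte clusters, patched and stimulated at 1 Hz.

Dropping a line needs more than matching paced durations. Pacing can miss a difference that spontaneous beats reveal, probably by pre-empting a voltage drift before each beat. That is known for one KCNH2 variant combination in immature clusters of one background, so I should check ours.

I will first record without stimulation or holding current, measuring duration, take-off potential and upstroke velocity, and comparing lines at overlapping cycle lengths. Then I will pace near 1 Hz and report the fraction captured, since faster pacing can lose slow repolarisers. Both lines stay until I have analysed both conditions.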